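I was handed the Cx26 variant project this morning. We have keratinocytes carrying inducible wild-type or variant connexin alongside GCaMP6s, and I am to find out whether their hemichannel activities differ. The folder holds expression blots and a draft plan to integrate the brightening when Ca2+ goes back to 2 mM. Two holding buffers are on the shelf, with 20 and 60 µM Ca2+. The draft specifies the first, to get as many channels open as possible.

What will I actually be integrating? The first spike probably reflects entry through the channels, but most of the area should come from a later wave, cresting after two or three minutes. The 20 µM buffer can wipe that out, and I could then miss a real difference between the lines. Perhaps deprivation empties the stores that amplify influx, though that is conjecture.

I'll therefore begin with 60 µM. The evidence behind that number is narrow, so I'll bracket it using wild-type cells, with and without 100 µM flufenamic acid. I want both phases and the widest gap between blocked and unblocked responses.

Both lines will then get 24 hours of induction and 15 minutes in the chosen buffer at room temperature, alongside uninduced controls. For each fresh, confluent dish, I'll collect one frame per second through 20 seconds of baseline and ten minutes at 2 mM, then add 0.4 µM ionomycin to check indicator headroom. My index will be mean baseline-subtracted fluorescence, divided by its ionomycin peak and integrated between the additions. I won't assume it scales linearly with activity.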